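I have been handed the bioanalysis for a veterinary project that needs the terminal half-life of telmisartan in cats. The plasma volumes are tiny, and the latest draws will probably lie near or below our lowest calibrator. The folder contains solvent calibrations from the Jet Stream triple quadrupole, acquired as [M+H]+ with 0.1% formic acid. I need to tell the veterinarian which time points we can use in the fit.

The half-life depends on the tail. If I simply drop the late draws, I may fit part of the distribution phase and get too short a value. I need sensitivity first.

My best prospect is exchanging the acid for 1 mM ammonium fluoride, which can lift most protonated sartans by an order of magnitude on this source. The modest 20–40% changes for negative-mode herbicides and perfluorinated acids are no guide to this class. Still, support for tenfold is limited, and telmisartan needs its own check.

I will try both polarities and run 2 µL replicates at 5 ng/mL with each additive, diluting if the larger peak could saturate. I will flush thoroughly between them and leave room for retention to move. Mean fluoride area divided by mean acid area gives my gain.

Then I will find where the weaker transition reaches a signal-to-noise ratio of 10 and check that blank-corrected spikes in plasma extract give 80–120% of the solvent response, keeping a labeled standard. Only then will I choose the terminal points and calculate ln(2)/k, where k is the elimination rate constant.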